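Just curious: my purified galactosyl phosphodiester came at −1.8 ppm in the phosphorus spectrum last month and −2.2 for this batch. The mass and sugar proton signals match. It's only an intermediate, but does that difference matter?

No, a 0.4 ppm difference is normal for a phosphodiester, whose shift depends on counterion, concentration, solvent, water content and referencing. With matching mass and sugar proton signals, I'd carry on after a quick look at the spectra you already have:

1. Check that there is just one phosphorus signal and that the anomeric proton retains its phosphorus coupling.
2. Compare any triethylammonium signals, near 1.3 and 3.1 ppm. Chromatography can change the salt composition, which also affects the molecular weight you use for the next step.

If you want confirmation, mix a little of each batch in one tube, where the same compound should give a single phosphorus peak. Recording the solvent and salt form beside the shift will make future comparisons easier.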